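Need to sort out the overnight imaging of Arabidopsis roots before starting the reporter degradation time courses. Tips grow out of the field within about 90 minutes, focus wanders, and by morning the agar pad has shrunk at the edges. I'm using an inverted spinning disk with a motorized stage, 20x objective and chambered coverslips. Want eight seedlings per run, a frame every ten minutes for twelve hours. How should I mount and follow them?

Mount them under a thick slab of medium and let the stage track each tip.

1. Lay four 4 to 5 day seedlings per chamber, two chambers side by side, with 5 mm clear ahead of each tip.
2. Cover the roots with 3 to 5 mm of half-strength MS, 1% agar, leaving shoots free. Add wet tissue and seal with Parafilm, since drying probably causes your drift too.
3. Settle for an hour on the stage at 22°C, with shoots lit between frames.
4. Use hardware autofocus and 50 to 60 µm stacks in 3 µm steps, keeping each position under a minute.
5. Recenter every frame with tracking software such as TipTracker. Otherwise, tile 3 to 4 mm along each growth path with fewer slices.

Check overnight growth against unimaged siblings to catch phototoxicity.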